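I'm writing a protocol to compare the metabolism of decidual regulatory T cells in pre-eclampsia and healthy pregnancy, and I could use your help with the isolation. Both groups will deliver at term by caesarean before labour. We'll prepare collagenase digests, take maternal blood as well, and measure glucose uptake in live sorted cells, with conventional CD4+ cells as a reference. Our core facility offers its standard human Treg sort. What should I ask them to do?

Ask them to evaluate two tissue gates before you start. Their standard sort is probably CD25-high CD127-low. In collagenase digests of healthy term decidua, like your controls, some Tregs display CD127, and that gate throws away any that stain above its limit. The facility's purity report won't register the loss.

Neither this pattern nor the alternative below is established in pre-eclampsia. Reports from different labs are also mixed, so do the following with your own material from both groups.

1. Set aside part of each pilot digest. Label it for CD4, CD25, CD26 and CD127, with the usual viability dye and T cell marker.

2. Fix and permeabilise that portion, then label FOXP3 and Helios. CD4+ cells carrying both are your reference Tregs. Keep the cells intended for glucose uptake unfixed.

3. Place a single CD25-high boundary. From it, make one gate for CD127-low cells and another for CD26-low cells at any CD127 level. CD26 is useful in healthy term decidua because Tregs are low for it and conventional cells express it.

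4. Work out each gate's purity as reference Tregs inside it divided by all cells inside it. In healthy tissue, the CD26 gate gives roughly four in five, which is an expectation and not a standard that samples must meet.

5. Work out recovery as reference Tregs inside the gate divided by all reference Tregs. Look closely at this in each group. If a gate captures different portions of the lineage in patients and controls, a difference in uptake could reflect which cells you selected.

For the blood, request CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells. For conventional decidual cells, start from CD25-low/intermediate, with no exclusion on CD127 or PD-1. Then pick the decidual Treg gate whose purity and recovery hold up best across both groups, and write it into the protocol.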